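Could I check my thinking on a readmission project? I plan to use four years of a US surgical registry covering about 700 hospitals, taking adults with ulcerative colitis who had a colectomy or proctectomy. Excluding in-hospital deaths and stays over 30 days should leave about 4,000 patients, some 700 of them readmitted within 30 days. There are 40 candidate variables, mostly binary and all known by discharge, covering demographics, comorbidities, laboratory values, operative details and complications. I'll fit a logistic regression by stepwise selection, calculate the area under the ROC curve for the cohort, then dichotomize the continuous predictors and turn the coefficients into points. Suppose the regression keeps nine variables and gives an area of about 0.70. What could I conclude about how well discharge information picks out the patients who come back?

Let's start with whether stepwise selection could have manufactured that 0.70. Choosing and testing predictors in the same patients does reward chance patterns, but we have 700 events for 40 mostly binary candidates, about 17 each. We'd expect optimism of roughly 0.01 to 0.02, whereas we'd need 0.05 or more to change the story. Marginal variables may swap between samples while discrimination barely moves. Bootstrapping the whole selection procedure will give us the correction.

Now let's follow a patient home. She leaves with her recorded laboratory values and complications, then her ileostomy output climbs, she drinks too little, or a pelvic collection develops. Much of what brings her back happens after our last measurement, so modest discrimination is believable. We should also check her clock. If the registry counts 30 days from surgery, discharge on day 20 leaves only ten days of observation. Most patients leave within a week or two, so this probably won't overturn the result, but it can understate risk after long stays and determines how we name the outcome.

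Finally, two patients just either side of a laboratory cutoff get different points despite similar physiology. With mostly binary predictors we should lose little, though the score needs its own area calculated.

So we can conclude that these discharge variables discriminate modestly: a readmitted patient outranks one not readmitted about 70% of the time, probably nearer 68 to 69% in similar new patients. That supports broad risk grouping for follow-up, but won't reliably identify which individuals will return.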